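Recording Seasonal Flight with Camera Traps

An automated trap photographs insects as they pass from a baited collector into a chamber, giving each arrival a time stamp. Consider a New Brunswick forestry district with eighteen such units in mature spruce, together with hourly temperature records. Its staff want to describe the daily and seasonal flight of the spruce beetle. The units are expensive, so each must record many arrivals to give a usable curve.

A camera records only what its bait attracts, so formulate that bait from the resident population's emissions. For these beetles, combine seudenol, MCOL and spruce terpenes, omitting frontalin. The customary Atlantic lure is built around frontalin, fits eastern pheromone production poorly, and may draw only a quarter to a tenth as many beetles. Because that estimate has a narrow basis, first compare the commercial lure with the local formulation, both with and without frontalin, in randomized blocks with equal terpenes. Verify species from retained specimens, then equip every unit with the winner.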